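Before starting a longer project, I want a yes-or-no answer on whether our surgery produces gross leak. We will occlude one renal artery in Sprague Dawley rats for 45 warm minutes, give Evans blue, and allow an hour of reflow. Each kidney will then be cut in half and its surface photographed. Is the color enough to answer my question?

Yes, it is. Evans blue lets you down when you search for leaky tubules in thin fixed sections by brightfield, because the escaped dye is not visible there. You are judging the cut face of the organ, where gross leak shows plainly.

Deliver 50 mg/kg intravenously in 1 mL of saline roughly five minutes before the clamp comes off. Include nonischemic controls exposed to dye for the same length of time. At collection, weigh each kidney, bisect it, and photograph injured and control halves together under the same lighting. Expect the injured surface to be dark blue throughout, while control cortex stays pale with blue vessels running through it.

For supporting evidence, work out 100 × kidney weight / body weight, bearing in mind that trapped blood contributes some weight and color too.

Proceed with your photographs, and take a uniformly dark blue surface beside pale control cortex as a yes.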